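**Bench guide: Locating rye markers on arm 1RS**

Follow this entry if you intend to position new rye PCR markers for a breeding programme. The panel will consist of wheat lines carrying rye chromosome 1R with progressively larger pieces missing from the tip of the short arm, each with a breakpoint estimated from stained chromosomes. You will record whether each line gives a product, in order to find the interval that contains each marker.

Reading bands straight against listed breakpoints could misplace distal markers as proximal. Wheat line 1AL6 retains markers from beyond its listed break. This is unproven for rye stocks, so begin with a check.

1. Run about 10 linkage-mapped markers across the panel, with intact-1R, rye-free and DNA quality controls, so that blanks are interpretable.
2. Verify that each larger deletion loses everything the smaller ones lose, because interval scoring assumes this.
3. Use linkage order to judge conflicts, since either line could be responsible.
4. Assign intervals using only lines whose losses nest in breakpoint order.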